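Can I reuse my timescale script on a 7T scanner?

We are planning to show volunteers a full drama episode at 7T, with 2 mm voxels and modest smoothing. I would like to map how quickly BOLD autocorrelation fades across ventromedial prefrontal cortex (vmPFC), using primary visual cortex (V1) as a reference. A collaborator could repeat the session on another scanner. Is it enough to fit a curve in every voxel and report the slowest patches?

Best answer: Add a comparison with temporal signal-to-noise ratio (tSNR) before interpreting those patches. People often assume that a poorly measured voxel can only look too fast, which holds for added white noise. Yet in smoothed 3T television data, vmPFC voxels with lower tSNR tend to look slower. Findings vary between labs, and the pattern isn't established at 7T, so test for it on your scanner.

1. Calculate voxelwise tSNR as the mean before denoising over the temporal standard deviation.
2. Fit each autocorrelation function with a·exp(−bt) + c, using lags up to 100 seconds. The decay time is where the curve hits 0.1. Flag curves that never do.
3. For every volunteer, plot decay against tSNR within vmPFC, within V1 and across the two. With no relation, your existing map will do. With a positive one, regard low-tSNR values as possibly shortened. With a consistently negative one, carry on below.
4. Regress decay on tSNR over vmPFC voxels, one dataset at a time, and map the residuals. This is a practical option with no demonstrated gain in accuracy, and it may strip out real variation.
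5. If your collaborator collects data, correlate the two adjusted maps. Expect reproducible structure to survive, bearing in mind that anatomical artifacts can appear on both scanners.
6. Contrast vmPFC with V1 in the same people. At 3T, unadjusted vmPFC decay is slower and can shift by roughly a factor of two between datasets, with little change in V1. The contrast doesn't control for tSNR, so try it again with tSNR-matched voxels, although whether matching helps is unsettled.

A negative slope won't tell you whether you have susceptibility artifacts from the sinuses or cortex whose large, slow fluctuations lower its own tSNR. If you find one, publish the adjusted and unadjusted maps together, mark disagreements as unresolved, and emphasise the patches that are slow in both.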